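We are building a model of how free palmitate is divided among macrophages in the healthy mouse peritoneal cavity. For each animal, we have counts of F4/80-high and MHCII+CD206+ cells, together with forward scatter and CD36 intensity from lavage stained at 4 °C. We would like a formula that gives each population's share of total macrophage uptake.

Weighting cell counts by CD36 intensity would give MHCII+CD206+ cells too small a share. They are smaller and dimmer than residents, but take up more labeled palmitate per cell.

Write the cold signal as C = kS, where S is surface receptor, k is signal per receptor, and background has been subtracted. After warming, the signal is W = rC. Cold intensities preserve the proportions between subsets only if both have the same r. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, so that cannot be assumed. Check r = W/C in each subset.

Trafficking remains an unproven explanation, and even W is only a proxy. The weight must therefore be measured uptake. Give fresh cells 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice cold, stain and acquire immediately. With U as mean fluorescence above background and N as cell count, calculate within each mouse:

Share of subset 1 = N₁U₁ / (N₁U₁ + N₂U₂).

CPT1A, mitochondrial potential and Cd36/Pparg transcripts should rank the subsets as U does. These shares describe probe uptake ex vivo and do not measure oxidation.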